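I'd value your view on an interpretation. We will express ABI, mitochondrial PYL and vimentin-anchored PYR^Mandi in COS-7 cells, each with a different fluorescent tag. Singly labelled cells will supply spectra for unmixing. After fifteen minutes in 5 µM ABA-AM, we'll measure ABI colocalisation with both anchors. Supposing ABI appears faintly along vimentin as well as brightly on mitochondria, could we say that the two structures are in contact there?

Most people would blame spectral bleed-through, but your single-label unmixing addresses that.

My concern is that you would be interpreting a faint signal on the assumption that its most direct source has been eliminated. Interventions that suppress an activity often leave some behind, depending on the stimulus. The drug LDN-193189, for instance, shuts down SMAD1/5 signalling triggered by the growth factor BMP, yet lets some through when TGF-β is the trigger.

In your cells, the intervention is the engineering that turned an abscisic acid receptor into PYR^Mandi. Any surviving response would put ABI on vimentin with no mitochondrion nearby, and you would count contacts that don't exist.

That response does survive. With 5 µM ABA-AM, expect strong PYL–ABI binding plus weak PYR^Mandi–ABI binding, probably because the mutated pocket still accepts abscisic acid. Competition from PYL won't remove it. Nor would a clean mandipropamid control reassure me, since that ligand doesn't detectably activate PYL and the leak goes in just one direction.

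Start again at 200 nM ABA-AM, which should recruit ABI to PYL within ten minutes with less than 10% off-target binding. Compare images before and after treatment, and include cells whose vimentin anchor has the tag but no receptor. Only signal that remains in those cells is a candidate contact.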